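When a control nudges the outcome in the treatment's direction, part of the answer gets subtracted away. Today's reading had a good example. Researchers inducing feelings of unreality use a nature film as the neutral condition, yet watching it alone in low light brings on some of those feelings. Reading a factual article disturbs that measure less. I take from this that a baseline's neutrality needs measuring.

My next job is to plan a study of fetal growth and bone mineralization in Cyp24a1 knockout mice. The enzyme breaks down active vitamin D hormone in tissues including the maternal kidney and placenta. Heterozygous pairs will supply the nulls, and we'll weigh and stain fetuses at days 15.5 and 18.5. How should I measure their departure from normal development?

I'd ordinarily reach for littermates, but they sit in an environment that the mutation may change, and could be carried along with the nulls. They would be my film audience, with the carrier mother and mutant neighbors supplying the unintended treatment. I might then call the skeletons normal when the whole litter is off course. The psychologists can swap activities in the same room, whereas I need a separate pregnancy.

There is a precedent in Dio3, which controls thyroid hormone in the uterus and placenta. Its intercrosses yield wild types that can be delayed or malformed, probably through hormone exposure, masking the phenotype. I can't assume that for Cyp24a1, but I can test it. I'll add wild-type × wild-type matings alongside each collection, with colony, age and parity matched. I'll score the three intercross genotypes and the separately bred wild types blind, as four groups. For each age, I'll compare within litters and between crosses, with litter as a random effect.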